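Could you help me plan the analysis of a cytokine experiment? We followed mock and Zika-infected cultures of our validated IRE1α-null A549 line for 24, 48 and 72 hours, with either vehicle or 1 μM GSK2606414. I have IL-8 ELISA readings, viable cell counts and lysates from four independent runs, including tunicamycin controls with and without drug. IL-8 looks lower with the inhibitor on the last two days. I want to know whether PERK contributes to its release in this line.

The usual inhibitor analysis will serve here. Extra care is needed in ordinary Zika-infected A549 cells, where GSK2606414 also weakens IRE1α phosphorylation at 48 and 72 hours, so that a late phenotype could belong to either sensor. Your line has no IRE1α for the drug to affect. You can therefore go ahead without a phospho-IRE1α time course or a titration to separate the two.

1. Start with the viable counts. Fewer living cells could explain less cytokine, so confirm that the dose is tolerated and express IL-8 per viable cell.

2. Blot PERK and a loading control at all three times. Tunicamycin shows you where the slower, phosphorylated band runs. That band should be present in infected vehicle samples and absent with drug.

3. Measure phosphorylated and total eIF2α, and call their ratio R. Percent inhibition is 100 × (1 − R with drug / R with vehicle). Other kinases act on eIF2α, so a remaining signal does not mean that PERK escaped inhibition.

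4. Use ATF4 or CHOP only at times when infected vehicle samples contain them. Both can fade while PERK is still phosphorylated.

5. Compare drug with vehicle separately for each day, using a paired test on log-transformed IL-8 values with the four runs as your replicates. Report fold changes with confidence intervals. Examine the mock cultures in the same way to see whether basal secretion also changes.

6. Check ATF6 cleavage if you intend to say that this arm was spared.

If PERK is blocked, viability is preserved and IL-8 per cell falls, you can report that the result supports a role for PERK in IL-8 release in this line. As with any conclusion based on one compound, PERK depletion or an unrelated inhibitor would strengthen it.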